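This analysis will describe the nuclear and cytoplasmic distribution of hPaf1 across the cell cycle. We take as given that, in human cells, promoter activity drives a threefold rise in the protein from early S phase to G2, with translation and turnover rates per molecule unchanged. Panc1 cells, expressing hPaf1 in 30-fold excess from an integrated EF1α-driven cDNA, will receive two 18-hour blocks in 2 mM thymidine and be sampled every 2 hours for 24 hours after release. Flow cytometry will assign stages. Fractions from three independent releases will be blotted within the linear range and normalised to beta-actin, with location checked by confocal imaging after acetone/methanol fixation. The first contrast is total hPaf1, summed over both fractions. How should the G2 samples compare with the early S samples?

Let's imagine that we finish with clean synchrony, linear blots and convincing images, yet conclude that hPaf1 hardly changes through the cycle. What could those checks have missed? None of them tells us which gene made the protein we measured.

The threefold rise comes from the native promoter. Our cDNA is driven by EF1α, which is broadly constitutive and does not carry that regulation. Since translation and turnover per molecule stay constant, nothing downstream will impose the rise on the transgene's product. If we call the endogenous amount in early S one unit, we have about 30 + 1 = 31 units then and 30 + 3 = 33 in G2. That is an increase of about 6%. Even to see a twofold change, we would need the endogenous gene to supply half of the early S protein, and here it supplies about 3%.

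Could replication of the integrated cDNA give us a substantial rise anyway? Its copy number does double, and protein per cell increases as cells grow. But beta-actin accumulates too, so normalisation removes most of that effect. Any remaining drift should be modest and would say little about the native promoter.

We should therefore expect G2 and early S to look essentially the same, at roughly 1.06-fold, a difference too small for ordinary blots to resolve. That would not contradict the threefold endogenous rise. To see it, we should use cells without the transgene, after confirming that their hPaf1 locus is normally regulated, or measure the endogenous protein separately if a tag shifts the transgene's band. We should also do the localisation at endogenous levels, because a 30-fold excess could outnumber its binding partners and alter the nuclear and cytoplasmic split.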